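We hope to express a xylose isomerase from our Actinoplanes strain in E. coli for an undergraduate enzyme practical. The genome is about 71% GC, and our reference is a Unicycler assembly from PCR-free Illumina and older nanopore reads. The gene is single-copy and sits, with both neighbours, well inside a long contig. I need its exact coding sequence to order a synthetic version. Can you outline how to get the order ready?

Take the sequence from your Unicycler assembly. Hybrids that begin with short reads can omit whole clusters in genomes above about 70% GC. That matters when you want a complete inventory or intend to say a gene is missing. Because labs have had different outcomes, those jobs call for checking the strain against a separate long-read assembly.

Your gene is single-copy and already assembled with its neighbours. An omission somewhere else cannot alter it. The hybrid's bases in such a region come from accurate Illumina reads, which makes it a suitable source for a gene model. Reassembling the older nanopore reads alone would give you a sequence that needed polishing with those same short reads.

Prepare the order in the normal way.

1. Extract the gene with a few hundred bases on either side, so that you can inspect its boundaries.

2. Annotate the region with the bacterial genetic code. Consider alternative start codons, which are common in actinomycetes, and look for a plausible ribosome binding site upstream.

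3. Translate the gene and align the protein with characterised xylose isomerases. Confirm that the chosen start gives a full-length enzyme with the conserved catalytic and metal-binding residues.

4. Map the Illumina reads to the assembly and view the gene, as you would before any synthesis order. Confirm that uniquely mapped reads agree with the consensus.

5. Optimise the codons for E. coli, add the cloning ends and any purification tag, and remove internal restriction sites that would interfere with cloning.

6. Translate the final design to verify that the enzyme sequence is unchanged and the tag is in frame.

Save the contig coordinates and assembly version with the construct record, and place the order using the gene model from the hybrid.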